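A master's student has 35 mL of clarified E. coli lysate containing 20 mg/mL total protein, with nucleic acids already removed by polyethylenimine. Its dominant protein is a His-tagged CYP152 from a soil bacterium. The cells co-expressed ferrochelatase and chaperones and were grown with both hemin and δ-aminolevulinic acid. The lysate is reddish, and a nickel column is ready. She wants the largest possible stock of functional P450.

Question 1: Should she load the column now?

No. A red color shows that some heme is present, but says little about the fraction of enzyme containing it. Heavily expressed CYP152s can remain roughly half empty even in cultures like hers. Immediate purification would miss the chance to fill many of those sites in the lysate.

Question 2: What should she do instead?

She should add 0.02 mg hemin for every milligram of total protein, which is 0.02 × 20 × 35 = 14 mg, and wait 16 hours, preferably with the mixture cold and dark. She then centrifuges, purifies on Ni-NTA and desalts. The extra day should bring occupancy to around three quarters and increase recovered holoenzyme by about half.

Question 3: How will she know it helped?

Results may differ between enzymes, so she should reserve an untreated sample and compare total activity and occupancy, using pyridine hemochromagen for heme and Bradford for protein. A substrate-induced shift toward 390 nm and turnover per heme help distinguish proper incorporation from hemin merely sticking to the protein.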